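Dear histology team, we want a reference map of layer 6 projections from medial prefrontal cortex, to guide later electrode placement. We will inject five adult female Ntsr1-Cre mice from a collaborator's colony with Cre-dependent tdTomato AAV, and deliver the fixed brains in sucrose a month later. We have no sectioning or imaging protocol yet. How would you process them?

Thanks for asking early. The map's title would rest on a line characterized in a different part of the brain. Such lines report where a piece of regulatory DNA is active, and that needn't be the same layer throughout cortex. If we simply traced everything red, you could receive a "layer 6" map of another population and aim your electrodes accordingly.

This is a real possibility here, although laboratories' findings differ. Prefrontal Ntsr1-Cre labeling may be limited to a few layer 5a cells with dense accumbens terminals (GN220), or lie mainly in layer 6 with dense mediodorsal thalamic axons (a line listed as GN209). Ask your collaborator which you have. Since no test has tied the difference to founder, we must also check the tissue.

We would immunostain tdTomato and counterstain the injection site with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. After counting labeled cells by layer, we would scan a section every 300 micrometers through the brain, then image both thalamus and accumbens closely, using calbindin to outline the latter.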